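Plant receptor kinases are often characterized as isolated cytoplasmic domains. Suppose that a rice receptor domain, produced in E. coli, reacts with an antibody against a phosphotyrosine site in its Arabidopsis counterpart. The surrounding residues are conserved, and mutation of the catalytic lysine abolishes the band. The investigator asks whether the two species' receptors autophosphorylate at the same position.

These observations show that the rice domain autophosphorylates on tyrosine, but leave the position open. Disabling catalysis empties every site at once, and neither conservation nor successful use in Arabidopsis excludes antibody binding to another rice phosphotyrosine.

To locate the signal, replace the candidate tyrosine with phenylalanine and blot equal amounts of all three proteins, prepared identically. A surviving band means that the antibody is not site-specific. A lost band supports the position, provided that a general phosphotyrosine antibody shows the substituted domain still modifies itself. Otherwise, map the site by tandem mass spectrometry.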